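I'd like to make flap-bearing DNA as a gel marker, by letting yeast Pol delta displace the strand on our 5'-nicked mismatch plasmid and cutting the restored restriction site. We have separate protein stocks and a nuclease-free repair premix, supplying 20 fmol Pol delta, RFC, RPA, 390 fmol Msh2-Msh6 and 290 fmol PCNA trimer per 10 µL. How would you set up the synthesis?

Look at whether anything in the mixture binds a partner your enzyme needs. An apparently harmless addition can tie up a limited resource and stall the process you want. In pharmacology, a second drug expected to speed another's export through a transporter can slow it instead, possibly by occupying the transporter's inner face.

Your polymerase relies on PCNA, which Msh2-Msh6 also binds, so the convenient premix would give hardly any marker, and you might blame the polymerase.

At about 1.3 molecules per PCNA trimer, Msh2-Msh6 shuts down nearly all displacement. Competition is only a plausible explanation, but the effect depends on PCNA interaction, and a mutant unable to bind mispairs does it too. Exo1 or Rad27 would bring yield back, but as mature product without your flap. Assemble Pol delta, PCNA, RFC and RPA from the separate stocks, omitting Msh2-Msh6 and nucleases. After digestion, confirm that one fragment runs slowly while the other runs normally.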